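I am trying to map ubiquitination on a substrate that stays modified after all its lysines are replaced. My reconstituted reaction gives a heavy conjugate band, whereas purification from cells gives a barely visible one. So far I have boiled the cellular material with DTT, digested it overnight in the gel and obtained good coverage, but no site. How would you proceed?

Start with the reconstituted material. Ubiquitin may be on cysteine, serine or threonine, and abundance matters most. Both thioester and oxyester remnants can come through boiling and in-gel digestion in identifiable amounts. Drop the DTT, however, because it cuts thioesters, and avoid iodoacetamide, which can counterfeit the remnant.

Since the evidence is limited, verify survival yourself. Incubate an E2 and its catalytic cysteine-to-serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Process them beside your substrate, with ATP-free controls. Search for 114.0429 Da on those three residues and lysine, accepting only accurate, well-localised matches missing from the controls.

If the standards fail, fix the preparation. If they pass, move to the cellular sample, denaturing it in SDS at room temperature because heat can remove what little ester it has.

A blank result could still reflect overnight hydrolysis. Consider 3 hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. That is unproven for diglycine, so compare both digests on the standards.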